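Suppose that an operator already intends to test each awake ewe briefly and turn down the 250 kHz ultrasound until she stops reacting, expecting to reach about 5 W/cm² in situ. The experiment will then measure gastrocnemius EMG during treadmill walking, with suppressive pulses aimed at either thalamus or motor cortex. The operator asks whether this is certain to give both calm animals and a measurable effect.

The method works, but neither that particular intensity nor a response in every ewe is guaranteed. Intensities carried over from anesthesia disturb most awake ewes. Individual adjustment yields calm animals, and most of them still show suppression at each target. It is unproven that the reduced dose is as effective as the full one.

1. Acclimate her to mock headgear, so that she is settled before testing. This alone will not prevent reactions to sonication.
2. Multiply free-water pulse-average intensity by 0.256 to estimate the value inside the head. This allows for sheep skull at 250 kHz, so 5 W/cm² in situ needs about 19.5 W/cm² in water.
3. Deliver about ten seconds of 0.5 ms bursts at 5% duty cycle. Watch for head shaking or sudden movement, and repeat at lower intensities until there is none. This step matters most. An occasional ewe needs far less than 5 W/cm², so let her behavior tell you when to stop.
4. Test any excitatory scheme separately, with five 200 ms sonications, because accepting one pattern does not establish that she accepts another.
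5. Sonicate for one minute during walking, and analyze EMG from both legs in 30-second segments. Expect the contralateral amplitude to dip by roughly 5% and recover within two minutes. Step counts do not change, so watching her gait is no substitute.
6. Randomize on-target, off-target and no-ultrasound sessions, since so small a change needs controls.
7. Do not raise the output just because a ewe shows no effect. Responses have no clear relation to intensity across animals. If a higher dose is required, first film brief, randomized sham, tolerated and original exposures within approved welfare limits, and score them blind to see whether reactions follow dose.
8. Keep the original intensity for any ewe that stays undisturbed by it. Run all the others at their individually tolerated settings.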